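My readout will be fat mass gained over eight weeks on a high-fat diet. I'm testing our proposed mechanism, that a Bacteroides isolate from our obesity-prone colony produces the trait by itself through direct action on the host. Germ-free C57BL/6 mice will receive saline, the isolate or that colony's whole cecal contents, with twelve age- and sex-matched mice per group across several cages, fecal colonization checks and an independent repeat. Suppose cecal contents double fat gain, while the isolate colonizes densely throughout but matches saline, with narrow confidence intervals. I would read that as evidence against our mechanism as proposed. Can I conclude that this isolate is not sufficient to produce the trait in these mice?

The mechanism states that the isolate produces the trait by itself, through direct action on the host. It therefore predicts that germ-free mice carrying only this isolate will gain more fat than saline controls. The issue is whether that prediction could fail for a reason unrelated to the mechanism.

One possibility is that the mice, diet or eight-week window cannot reveal the trait. The doubling of fat gain with cecal contents disposes of this, because it occurs in the same host under the same conditions. A second is inadequate exposure, but the isolate colonizes densely throughout. A third is that noise or cage effects conceal a real response. Several cages per group and an independent repeat address chance cage differences, while narrow intervals around the saline value exclude anything approaching a doubling.

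A subtler possibility is that the isolate behaves differently alone. It might need another organism to supply a substrate, induce an activity or prepare the host to respond. Each of these, however, would make its effect dependent on other microbes, which contradicts the claim that it acts by itself. They remain possible roles for the isolate within the community, but none rescues sufficiency. Similarly, whether the isolate is necessary for the community's effect is a separate question that the proposed conclusion does not depend on.

No alternative explanation survives that would alter the reading, so the experiment should proceed as planned. Given the stated results, the isolate is not sufficient to produce the trait in germ-free C57BL/6 mice over eight weeks on this diet, and that is evidence against the mechanism as proposed.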